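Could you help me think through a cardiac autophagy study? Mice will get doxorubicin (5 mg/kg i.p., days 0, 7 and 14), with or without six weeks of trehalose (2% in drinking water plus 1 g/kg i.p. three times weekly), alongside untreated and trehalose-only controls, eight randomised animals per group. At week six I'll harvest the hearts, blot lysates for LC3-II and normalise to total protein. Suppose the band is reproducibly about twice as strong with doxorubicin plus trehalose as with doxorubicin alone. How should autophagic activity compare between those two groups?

LC3-II is made as autophagosomes form and is destroyed when they are degraded in lysosomes, so its level reflects the balance of two rates. If the doubled band were read as increased autophagy and that proved wrong, the unseen step would be clearance. Untreated hearts, trehalose-only hearts and total protein normalisation could all look fine, because none measures turnover.

Halving the clearance rate would roughly double LC3-II with no increase in formation. That is quite plausible here. Doxorubicin can impair lysosomal acidification in cardiomyocytes, and trehalose, although used as an autophagy inducer, can itself disturb lysosomal function. The combination could therefore increase productive turnover, feed more autophagosomes into an existing bottleneck, or worsen that bottleneck. Each could give the same band.

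Autophagic activity consequently cannot be ranked from this blot: it could be higher, unchanged or lower with trehalose. Each group needs additional animals so that it can be split between a lysosomal inhibitor, such as bafilomycin A1 or chloroquine, and vehicle a few hours before harvest, with feeding and time since the last trehalose dose matched. A larger inhibitor-induced rise in LC3-II with the combination would indicate greater flux, whereas a smaller rise would indicate reduced flux. Measuring p62 protein and transcript would provide supporting evidence.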